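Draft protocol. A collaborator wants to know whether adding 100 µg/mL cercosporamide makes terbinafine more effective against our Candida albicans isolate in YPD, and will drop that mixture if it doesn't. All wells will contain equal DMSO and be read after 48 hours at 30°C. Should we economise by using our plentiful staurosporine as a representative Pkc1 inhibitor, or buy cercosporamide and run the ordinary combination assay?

Comments. Solvent toxicity can't explain a difference, since DMSO is matched throughout.

Two agents will share a well, and one may undermine the other. That misleads when growth is taken as evidence about an agent's target. Cercosporamide with terbinafine can make Pkc1 seem irrelevant in this way, probably through inactivation, which is why staurosporine is used to test the kinase's role.

Your collaborator, however, is asking about the mixture itself. Interference may well occur, but a mixture that fails for that reason has still failed, and a substitute's success would say nothing about it. Buy the cercosporamide.

1. Prepare terbinafine gradients with and without 100 µg/mL cercosporamide.
2. Read OD600, subtract blanks, and divide by the matching terbinafine-free control.
3. Compare MIC80 values, and report the outcome as a property of this mixture.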